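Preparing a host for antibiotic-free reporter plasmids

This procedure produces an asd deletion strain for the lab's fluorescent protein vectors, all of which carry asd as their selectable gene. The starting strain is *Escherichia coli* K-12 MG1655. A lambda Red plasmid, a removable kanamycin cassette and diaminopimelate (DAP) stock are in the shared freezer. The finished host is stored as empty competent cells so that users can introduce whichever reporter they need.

A complementing gene has to precede the deletion when a species cannot be rescued by DAP, as seems true of *Vibrio natriegens*. This host is *E. coli* K-12, in which DAP rescue is well established, so delete first and complement afterwards.

1. Replace asd with the kanamycin cassette by recombineering. Include 50 mg/L DAP in both the recovery broth and the selective LB plates, because new mutants lyse without it.
2. Patch colonies onto LB with and without DAP. True mutants grow only with the supplement, which makes this a useful first screen.
3. Confirm the deletion by PCR from outside the homology arms and by sequencing, since the phenotype does not establish the junctions.
4. Remove the cassette and cure the editing plasmids, so that no resistance remains. Keep DAP in every medium.
5. Grow the strain with DAP and freeze competent cells. No helper plasmid is needed, because the supplement supports wall synthesis.
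6. Transform with a reporter vector, recover with DAP, wash and plate on plain LB. Only cells that acquired asd can form colonies.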